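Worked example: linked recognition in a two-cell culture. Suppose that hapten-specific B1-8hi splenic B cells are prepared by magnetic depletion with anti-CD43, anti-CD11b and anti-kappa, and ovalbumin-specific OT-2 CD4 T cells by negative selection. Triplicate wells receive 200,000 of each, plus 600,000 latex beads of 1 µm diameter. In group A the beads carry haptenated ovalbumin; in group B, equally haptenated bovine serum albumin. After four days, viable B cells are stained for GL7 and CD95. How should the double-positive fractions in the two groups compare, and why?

The comparison turns on what each B cell can present. Both groups have the same hapten and bead dose, so receptor engagement and uptake should be similar. Only group A, however, supplies the ovalbumin peptide that OT-2 cells recognise, recruiting CD40 ligand and cytokine help.

You might worry that residual dendritic cells or macrophages drive the response. Their effect wouldn't simply cancel, since they too could present ovalbumin only in A. But CD43 and CD11b depletion removes most of them from the B cell preparation, and T cell selection should leave few. To change the interpretation, those few would have to displace 200,000 B cells that capture the beads specifically and present efficiently. They might assist early priming, but are unlikely to dominate.

Receptor cross-linking alone, or trace endotoxin in the ovalbumin, could also raise these markers. The first is shared between groups, and the second is unlikely to rival cognate help after bead washing.

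Expect a clearly higher GL7 and CD95 double-positive fraction in A, with a low but probably nonzero fraction and fewer surviving B cells in B. This reflects linked recognition: B cells bind the hapten, present the attached carrier, and receive help only when that carrier matches the T cells' specificity.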